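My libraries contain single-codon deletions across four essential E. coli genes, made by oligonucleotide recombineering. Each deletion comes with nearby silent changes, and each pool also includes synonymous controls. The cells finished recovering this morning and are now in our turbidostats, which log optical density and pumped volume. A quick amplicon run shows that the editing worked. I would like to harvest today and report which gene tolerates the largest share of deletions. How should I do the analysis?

Take today's sample, but keep the reactors running. A cell with a lethal deletion still contains protein made before editing, and its DNA can be sequenced until growing cells dilute it away. That delay varies by gene, so harvesting today could inflate your four estimates by different amounts. There is no established correction factor.

1. Sequence today's sample. Estimate editing coverage as synonymous controls detected divided by those designed.
2. Expand overnight and collect generation zero.
3. Run three cultures per library at OD600 0.5 or below. Maintain roughly 1,000 edited cells per variant. If only a tenth of cells are edited, that means 10,000 total cells per variant.
4. Sample at 5, 10 and 15 generations. At constant density with continuous dilution, generations equal pumped volume divided by (culture volume × ln 2).
5. Sequence to comparable depth per variant, counting only reads with both the deletion and its silent changes.
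6. Plot each gene's fraction of edits below about ten reads against generations. This plot decides the endpoint: use a single generation number at which all four curves have largely levelled off. If one is climbing at 15, continue them all.
7. Divide deletions present at that endpoint by deletions designed. Report this alongside the decrease from today's estimate.
8. Look for slow variants, which prolonged growth can also remove. For those with at least five starting reads, regress log frequency on generations with inverse Poisson variance weights, then subtract the modal slope. Flag strongly negative survivors as impaired or still disappearing.
9. Confirm that deletions of catalytic residues are depleted and that independently built libraries agree. Rebuild unexpected survivors individually.

The figure of 15 generations rests on limited evidence from substitutions in rich medium. Treat it as a starting plan, and let your own curves tell you when to stop.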